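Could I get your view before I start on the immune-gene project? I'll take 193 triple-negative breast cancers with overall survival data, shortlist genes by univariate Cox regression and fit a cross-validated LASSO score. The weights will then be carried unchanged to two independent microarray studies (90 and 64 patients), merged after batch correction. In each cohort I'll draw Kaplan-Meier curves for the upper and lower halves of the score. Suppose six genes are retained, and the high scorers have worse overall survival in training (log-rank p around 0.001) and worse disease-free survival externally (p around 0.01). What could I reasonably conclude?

Gene screening and LASSO fitting do more than choose predictors, since they also fit noise in the 193 training patients. The training p-value is therefore optimistic, even with cross-validation. That optimism does not carry into independent patients scored with frozen weights.

Batch correction removes technical offsets but can also remove real differences between studies. To manufacture the external result, residual offsets would have to sort patients by study while the studies also differed in relapse rate. Gene-wise correction without outcome information largely removes such offsets, and a study-stratified Cox model would confirm this.

The median split discards information and places the boundary at a different score in each cohort. Searching for the best cutoff could exaggerate significance, but halves chosen in advance involve no search and generally cost power.

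The reasonable conclusion is that the six-gene score is prognostic in triple-negative breast cancer, with independent support from its association with disease-free survival. The external hazard ratio and confidence interval provide the fairer estimate of its strength. Overall survival itself has not been externally validated, and the result does not yet establish a clinical threshold, causal roles for the genes or value beyond stage and treatment.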